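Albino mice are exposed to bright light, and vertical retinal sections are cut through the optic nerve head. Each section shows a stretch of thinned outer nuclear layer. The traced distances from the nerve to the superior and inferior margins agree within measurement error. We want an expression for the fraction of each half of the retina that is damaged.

The natural choice is to split at the nerve, and here that is correct. On an arc of length L with the nerve at position n, only damage between n and L/2 can be assigned to the wrong half. In zebrafish, the ventrally placed nerve makes that interval wide enough to reverse a rod comparison. Here the traced distances give n = L − n, so n = L/2 and the interval vanishes. Measure the thinned length d on each side of the nerve as usual. That half's damaged fraction is d/(L/2).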